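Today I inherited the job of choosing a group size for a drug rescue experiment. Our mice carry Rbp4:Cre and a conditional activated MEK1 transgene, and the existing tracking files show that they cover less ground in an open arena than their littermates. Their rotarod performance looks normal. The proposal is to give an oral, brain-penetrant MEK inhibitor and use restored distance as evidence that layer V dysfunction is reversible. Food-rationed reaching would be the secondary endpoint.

Before calculating power, I need an endpoint that supports the claim. Rbp4:Cre activates the transgene in liver as well as cortex, and the liver enlarges. Liver disease can make a mouse move less while leaving motor learning largely intact. An oral inhibitor reaches both organs, so restored distance could reflect better general health, however many animals I use. That explanation is untested, but littermates cannot exclude it.

I will first request liver-to-body weight ratios and a liver recombination assay from a few mice of each genotype. Meanwhile, I will call the phenotype lower spontaneous activity of possibly systemic origin. To ask about layer V, I will propose injecting Cre-dependent active MEK1 virus locally into the cortex of Rbp4:Cre mice. If a deficit appears there, its size and variability can inform the rescue calculation.

I am also striking rationing from the transgenic arm, since even mild restriction can kill these animals. Any reaching will use a piloted 2-4 hour fast before one 5-minute daily session, with matching treatment of controls and daily health checks.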